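Leave a reagent out altogether, and you remove its incidental effects along with its intended one. Consider mouse marrow cultures, which accumulate mast cells over weeks. These bind antibodies indiscriminately, probably through their granules. A tube lacking the identifying antibodies can't reveal this, so mast cells get counted as other lineages. Matched antibodies of irrelevant specificity expose the error by keeping the material and removing only the recognition.

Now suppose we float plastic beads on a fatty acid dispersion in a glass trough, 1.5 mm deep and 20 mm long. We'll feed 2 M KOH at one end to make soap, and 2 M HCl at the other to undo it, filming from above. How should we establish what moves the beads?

Soap formation corresponds to recognition, and the concentrated feeds to the antibody material. Stopping the pumps would remove both, so any stirring by the feeds would be credited to soap.

With droplets in millimetre-deep wells, opposed molar acid and base can drive paired vortices without any surfactant, possibly through buoyancy, while clustering needs the surfactant. For our trough that is a suspicion, but flow away from the base can't be taken as proof of Marangoni driving.

So keep both feeds, their rates and the depth, and omit the fatty acid. Map circulation over about two minutes, and separately record where beads gather. Whatever persists doesn't require soap. Compare speeds too, since soap may strengthen a flow that it didn't start.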